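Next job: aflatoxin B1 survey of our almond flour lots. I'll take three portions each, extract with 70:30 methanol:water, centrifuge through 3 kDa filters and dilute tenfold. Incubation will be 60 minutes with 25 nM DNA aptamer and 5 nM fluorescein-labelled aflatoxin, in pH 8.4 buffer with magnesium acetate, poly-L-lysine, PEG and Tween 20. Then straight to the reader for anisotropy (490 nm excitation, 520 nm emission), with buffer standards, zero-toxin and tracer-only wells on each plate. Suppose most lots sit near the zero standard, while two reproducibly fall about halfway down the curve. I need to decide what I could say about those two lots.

The main alternative to toxin is that something else in the extract lowers anisotropy. Almond phenolics and other small molecules pass a 3 kDa filter, and your wells contain about 7% methanol that buffer standards may lack. Either could disturb binding. However, your other lots carry the same methanol and broadly the same matrix, and they sit near the zero standard. A general matrix effect is therefore much too small to explain a fall halfway down the curve, though it could still bias an exact concentration.

Those two lots could contain something peculiar to them, such as more skin or a fluorescent browning product. Absorption alone largely cancels in an anisotropy ratio. Background fluorescence would need to be roughly comparable to the tracer signal to cause this shift, which is unlikely after tenfold dilution at 490 nm excitation and should be evident in the total intensities you already collect. A lot-specific binding inhibitor is possible, but less likely than aflatoxin, which characteristically contaminates occasional nut lots.

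The aptamer may also respond to related aflatoxins, such as B2. That limits how precisely you can assign the signal to B1, but it would still mean aflatoxin contamination.

You can call those two lots presumptive positives for aflatoxin B1, and the likeliest reading is that they really are contaminated. Estimate the level as well concentration in ng/mL × 10 × extraction volume in mL/g, giving μg/kg, and label it a screening estimate uncorrected for recovery. With 25 nM aptamer, the midpoint is probably at least a few ng/mL, which at an assumed 5 mL/g means roughly 100 μg/kg or more, well above usual limits. Hold both lots and confirm by HPLC or LC-MS/MS before reporting a formal concentration. Describe the others as below this screen's detection limit, which may itself exceed the legal limit.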